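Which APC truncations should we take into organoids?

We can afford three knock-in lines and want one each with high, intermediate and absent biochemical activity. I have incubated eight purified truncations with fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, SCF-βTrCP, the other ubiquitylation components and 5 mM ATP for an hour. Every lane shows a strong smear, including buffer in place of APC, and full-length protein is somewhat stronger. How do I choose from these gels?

Best answer: Rerun before choosing. Fully active AXIN1-bound kinases drive so much ubiquitylation alone that partly functional truncations can look dead. Add about 5 µM CHIR-99021 to every comparison tube before ATP, and stop at 30 minutes. Partial GSK3 inhibition suppresses the APC-free reaction most, so expect roughly sixfold wild-type stimulation. That dose has limited support, so check it by titration.

Across three independent experiments, measure the fraction of β-catenin poly-ubiquitylated, subtract the buffer value and divide by the full-length gain over buffer. Pick one truncation per tier, remembering that organoids may reveal additional defects.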